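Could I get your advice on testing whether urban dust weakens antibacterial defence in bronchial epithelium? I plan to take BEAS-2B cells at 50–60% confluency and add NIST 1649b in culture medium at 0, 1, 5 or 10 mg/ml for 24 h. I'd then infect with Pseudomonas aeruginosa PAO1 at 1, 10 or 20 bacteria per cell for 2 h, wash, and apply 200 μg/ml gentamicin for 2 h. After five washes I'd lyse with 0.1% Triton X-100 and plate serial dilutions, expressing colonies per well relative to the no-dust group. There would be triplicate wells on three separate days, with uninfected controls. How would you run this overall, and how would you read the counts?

Gentamicin protection counts live bacteria inside attached cells, so colonies per well depend on how many intact cells remain. That makes me look at the doses. Assuming 0.5 ml in a 2 cm² well, 1–10 mg/ml gives roughly 250–2,500 μg/cm², enough to blanket the cells. Subconfluent BEAS-2B would probably suffer substantial death and detachment over 24 h, while the controls keep growing. Your washes would remove damaged cells, and leaky membranes would admit gentamicin. Both lower the counts, so dust could appear protective even if each surviving cell held more bacteria. Dividing by cell number helps, but cannot rescue a mostly dying culture.

The infection ratios and replication are sensible, with each day counting as one biological replicate. As for interpretation, more colonies per viable cell at this early time could reflect either greater entry or poorer killing, and a later harvest would help separate those.

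I would therefore first try roughly 10–200 μg/ml and choose doses that retain about 90% viability, using live cell counts because dust interferes with plate-reader assays. Then run your protocol with matched counting wells, both to set the inoculum for each dose and to measure the cells remaining after washing. Plate the final wash to check for extracellular survivors. Report colonies per viable cell relative to no dust, and read a reproducible rise at those non-toxic doses as increased susceptibility to intracellular infection.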